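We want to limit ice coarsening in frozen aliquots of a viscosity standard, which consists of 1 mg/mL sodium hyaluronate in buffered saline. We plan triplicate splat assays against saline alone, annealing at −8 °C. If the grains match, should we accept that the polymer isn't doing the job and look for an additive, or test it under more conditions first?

**Best answer:** Splats in pure water can mislead, but your saline takes care of that. The remaining question is whether a simple test sample represents what goes into the freezer, since an omitted ingredient can change how the others behave. Hyaluronate is a case in point: it looks inactive in saline, yet can reduce grain size when red cells are present.

That effect needs cells, and your standard has none. What you splat is exactly what you store, so take the first route. Anneal both groups for 20 minutes, average the ten largest crystals per field, and compare across your three replicates. If they match, record no detectable inhibition and start looking for an additive.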